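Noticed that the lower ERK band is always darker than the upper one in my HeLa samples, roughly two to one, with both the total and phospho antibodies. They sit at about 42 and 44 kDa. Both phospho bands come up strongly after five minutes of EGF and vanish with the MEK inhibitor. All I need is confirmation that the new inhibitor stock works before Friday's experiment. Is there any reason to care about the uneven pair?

No, that's normal. The upper band is ERK1 (44 kDa) and the lower is ERK2 (42 kDa), which is usually more abundant in HeLa cells. Seeing the same ratio with both antibodies means the phospho signal simply follows the amount of each protein.

Strong induction by EGF that vanishes with the inhibitor, while total ERK remains, is the confirmation you need. Use the same concentration and pretreatment time on Friday, and freeze the stock in single-use aliquots.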